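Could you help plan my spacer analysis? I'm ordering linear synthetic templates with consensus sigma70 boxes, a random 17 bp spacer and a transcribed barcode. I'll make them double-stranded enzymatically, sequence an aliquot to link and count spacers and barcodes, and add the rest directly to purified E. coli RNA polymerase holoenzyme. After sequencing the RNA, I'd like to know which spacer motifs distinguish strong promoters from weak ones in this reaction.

The usual comparison of strong and weak variants suits your experiment.

This promoter design needs extra care when it is cloned in E. coli on a plasmid driving a GFP-family reporter. There the recovered clones are skewed, bright and dim alike, apparently through selection during cloning, and comparing them misses what they share. Your templates go straight from synthesis into the reaction. No variant has to survive in a cell to be measured, so you don't need control libraries for cloning survival.

First, discard barcodes that map to several spacers or have too few input reads to quantify. Divide each remaining barcode's share of RNA reads by its share of DNA reads, which accounts for uneven synthesis. Confirm that replicate reactions agree, and rank the templates by this ratio.

Then compare motif frequencies at each spacer position between the top and bottom of the ranking. Report the differences as features associated with promoter strength under your reaction conditions.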